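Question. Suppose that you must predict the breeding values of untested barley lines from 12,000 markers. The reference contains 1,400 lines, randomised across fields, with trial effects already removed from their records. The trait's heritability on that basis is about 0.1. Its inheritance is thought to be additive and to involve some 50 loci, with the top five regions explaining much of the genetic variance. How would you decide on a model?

Model answer. Field differences might seem the chief danger, but randomisation and adjustment have already addressed them.

What should guide the decision is the lopsided division of the signal. Whenever a few sources outweigh all the rest, a model that assumes comparable contributions from everything dilutes the strong ones. A model free to ignore most inputs may preserve them better.

For these lines, GBLUP would give markers in the five leading regions the same prior variance as any others. A random forest could concentrate on them, which is the probable reason for its strength when loci are few. Choosing GBLUP merely because inheritance is additive might mean advancing inferior lines.

The relevant finding comes from livestock simulation: tuned forests can beat GBLUP at about 50 additive QTL, particularly with only 1,000–2,000 records and heritability near 0.1. Their accuracy drops as QTL accumulate, while GBLUP's is almost constant. Inbred barley has longer haplotypes, and the locus count is uncertain, so this warrants a test. I would simulate traits on the actual genotypes with nested sets of 50, 100 and 5,000 QTL, tune on a separate replicate, and score both models on held-out lines in 20 common replicates. I would choose the forest if its paired advantage were clear relative to its standard error in the scenario whose top regions best resemble the real trait's.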